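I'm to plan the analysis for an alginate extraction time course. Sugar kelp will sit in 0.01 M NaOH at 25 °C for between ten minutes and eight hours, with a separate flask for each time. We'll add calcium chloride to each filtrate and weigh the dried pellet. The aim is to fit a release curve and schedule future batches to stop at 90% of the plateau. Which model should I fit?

Repeated sampling would ordinarily make me worry about depleting the mixture, but separate flasks rule that out. What bothers me more is reading the whole rise in a signal as a single process. If several processes add to it, the one I care about is exaggerated, and the curve's shape may belong to another.

Gel shift assays have this trouble. Free DNA can climb neatly with the dose of a ligand, suggesting release from a protein, when the ligand is really preventing precipitation.

My equivalent of that extra free DNA is whatever else the calcium brings down. The plateau would be too high, and I might schedule every batch around the release of fucoidan. I can't tell in advance whether that would mean stopping early or late.

So the quantity has to change before I choose a model. A calcium pellet from such mild alkali can be mostly non-alginate, containing more fucose than mannuronic acid, and its weight may be severalfold too high, possibly tenfold. Alginate can also pass into a later ethanol precipitate.

I'll collect both solids at every time, hydrolyse them alongside a known alginate, and measure mannuronic acid, guluronic acid and fucose. For each solid, alginate will be its mass times the recovery-corrected sum of the two acid fractions, times 0.907. I'll plot the combined alginate against time and choose the model and stopping point from that curve.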